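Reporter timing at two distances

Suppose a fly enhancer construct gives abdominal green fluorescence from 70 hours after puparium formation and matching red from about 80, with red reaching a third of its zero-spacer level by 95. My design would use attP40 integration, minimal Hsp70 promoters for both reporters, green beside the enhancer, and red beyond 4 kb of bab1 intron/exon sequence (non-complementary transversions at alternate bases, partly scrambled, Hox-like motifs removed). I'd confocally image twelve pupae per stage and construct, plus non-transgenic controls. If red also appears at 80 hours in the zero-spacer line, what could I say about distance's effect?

A fluorescent reporter becomes visible only after it has been transcribed, translated, matured and accumulated above background. Many red proteins mature more slowly than green ones, so red can trail green by hours even when both promoters switch on together. The informative comparison is therefore red with the spacer against red without it. Using attP40 and the same promoter in both lines keeps the genomic setting and the reporter's own delay constant.

That comparison assumes the distant red signal comes from your enhancer, so it is worth asking whether 4 kb derived from bab1 could drive expression itself. Changing every other base destroys essentially all of the original binding sites, and you have also removed Hox-like motifs. New short sites will arise by chance, but to mislead you they would have to combine into an enhancer that reproduces the green abdominal pattern and switches on at the same stage as zero-spacer red. That is very unlikely, and the matching pattern is good reason to credit the test enhancer.

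If red appears at 80 hours in both lines, you can say that the extra 4 kb reduces output to about a third by 95 hours, without detectably delaying its onset or changing its pattern. The ten-hour gap between green and red is present without any spacer, so it is not a distance effect. Slower maturation or less sensitive detection of the red protein is the natural explanation.

State the timing at the resolution of your sampling. If you image every five hours, for example, a delay of an hour or two could pass unseen. Report red intensity at each stage using identical settings, with the non-transgenic background subtracted and each pupa treated as one replicate. In this construct, the enhancer still works across 4 kb, and the measurable cost of that distance is weaker expression.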